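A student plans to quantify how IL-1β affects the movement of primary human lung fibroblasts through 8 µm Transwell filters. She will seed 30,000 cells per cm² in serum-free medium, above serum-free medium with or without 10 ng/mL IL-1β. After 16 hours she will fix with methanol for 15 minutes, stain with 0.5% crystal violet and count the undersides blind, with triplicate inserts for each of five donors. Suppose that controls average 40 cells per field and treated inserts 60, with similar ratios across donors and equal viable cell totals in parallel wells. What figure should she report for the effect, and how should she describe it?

I first wonder about crowding. The seeding gives 300 cells per mm², against roughly 1,000 pores per mm² on a typical filter, so pores are not scarce. A field of roughly 0.5 to 1 mm² lies beneath 150 to 300 seeded cells, so counts of 40 and 60 neither exhaust the supply nor fill the underside. Both arms start at the same density, making contact an unlikely source of the difference.

Could cell number explain it? That would take about 50% more cells within 16 hours without serum. These fibroblasts generally need a day or more to double even with serum, and the equal viable totals dismiss both growth and survival.

Then I consider the gradient. IL-1β leaks upward over hours, and even a tenth of 10 ng/mL can stimulate fibroblasts. The cells could therefore be moving more without following a direction, which affects the wording but leaves the count valid.

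I would report a 1.5-fold, or 50%, increase in migration across the filter over 16 hours with 10 ng/mL IL-1β in the lower chamber, with a confidence interval from the five donor ratios. Calling it chemotaxis specifically would require a comparison with equal IL-1β on both sides.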